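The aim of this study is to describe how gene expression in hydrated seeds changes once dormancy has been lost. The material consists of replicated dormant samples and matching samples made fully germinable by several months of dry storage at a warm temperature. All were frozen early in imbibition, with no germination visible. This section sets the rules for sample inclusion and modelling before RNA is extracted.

Inclusion rules will allow for the treatment itself lowering RNA integrity. Afterripened seeds may score around two RNA Integrity Number (RIN) units below dormant seeds, even when viable and rehydrated. That expectation is poorly tested across species, so we will first measure it in parallel extractions. Provided replicates agree and dormant controls are intact, samples near 6 will be retained, because a blanket minimum of 7 risks discarding the treated group. Both groups will share a library protocol suited to partly degraded RNA. Our primary model will omit RIN, whose adjustment could absorb the dormancy effect, and our conclusions will acknowledge this confounding.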